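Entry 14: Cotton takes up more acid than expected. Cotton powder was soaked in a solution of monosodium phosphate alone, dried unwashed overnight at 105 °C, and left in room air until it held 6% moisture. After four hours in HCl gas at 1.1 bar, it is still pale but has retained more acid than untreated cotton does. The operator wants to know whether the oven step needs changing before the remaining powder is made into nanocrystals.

The usual practice is to dry overnight and proceed to the gas, and its flaw is that dryness says nothing about leftover urea. When cellulose is heated with urea and phosphate and left unwashed, an incomplete cure makes it blacken almost instantly and permanently in HCl, even if it was white. Such mixtures need two to three days at 105 °C, until their mass nearly stops falling.

This cotton received only monosodium phosphate. There is no urea to decompose, so overnight drying is enough and the oven step can stay as it is.

The extra uptake is expected because phosphate consumes acid. Plain cellulose retains about 0.07–0.08 g HCl per gram, and salted cotton will hold more according to its loading.

Hydrolyze the remaining powder under the same conditions. Flush the reactor, suspend the solid in water and neutralize it to pH 6.5. Wash until the conductivity is below 50 µS/cm, allowing extra rinses for the salt, and then disperse it as you normally would.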